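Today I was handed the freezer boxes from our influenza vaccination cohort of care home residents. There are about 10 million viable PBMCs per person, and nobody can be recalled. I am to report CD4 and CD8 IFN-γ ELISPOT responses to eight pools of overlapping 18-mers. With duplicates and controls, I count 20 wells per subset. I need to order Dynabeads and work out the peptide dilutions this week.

My instinct is to run two depletions, but at 500,000 starting cells per well that leaves ten wells each. I would be binning the cells I lack. CD8 cells work on the beads without extra presenting cells, about as well as CD4-depleted PBMCs, so one anti-CD8 pull gives me both sets of 20.

Could I pull CD4 cells instead? No, I might keep only a third of their signal. They should stay with the accessory cells.

So I will rock everything with anti-CD8 beads for 20 minutes at 4°C, clear the unbound cells twice on the magnet, and wash the bound ones twice. Each fraction gets 2 ml of medium, plated at 100 µl for 24 hours.

I also need two dilutions. CD8 wells get 3.3 µg/ml per peptide, or their responses could disappear. CD4 wells get 0.33 µg/ml, since the stronger mix may cut their counts about threefold.

Those CD4 figures are thinly supported, and I cannot assume weak CD8 responses survive. I will first titrate with matched DMSO in known responders and run CD4-depleted cells alongside.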